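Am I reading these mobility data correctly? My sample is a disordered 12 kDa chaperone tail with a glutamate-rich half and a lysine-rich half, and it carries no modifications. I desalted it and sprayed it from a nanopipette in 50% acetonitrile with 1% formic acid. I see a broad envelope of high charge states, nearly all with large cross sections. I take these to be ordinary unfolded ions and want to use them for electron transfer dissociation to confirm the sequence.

Your reading is right. Extended ions can signal a buffer problem when a disordered protein is sprayed near neutral pH. There, acidic and basic regions may attract, and even ammonium acetate can screen them and deplete the compact population. Lowering the ionic strength is then the remedy.

Your solvent contains 1% formic acid, however. The glutamates are almost entirely protonated and neutral, while the lysines remain positive. There is no negative region for the basic half to attract. Repulsion between the positive charges, helped by the organic solvent, explains the extended ions, and salt screening is not needed to account for them.

Carry on with this sample. Deconvolute the envelope and check the intact mass. Isolate an intense, high charge state, since these usually fragment well by electron transfer. Adjust the reaction time to obtain plentiful fragments, then match the c and z ions to your expected sequence. Add a second charge state if gaps remain. Report the cross sections as values measured under denaturing conditions.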